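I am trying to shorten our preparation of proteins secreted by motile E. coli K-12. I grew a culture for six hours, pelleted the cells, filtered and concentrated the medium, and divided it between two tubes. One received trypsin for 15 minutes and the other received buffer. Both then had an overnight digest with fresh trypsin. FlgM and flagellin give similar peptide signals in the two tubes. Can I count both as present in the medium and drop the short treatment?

Count both proteins as present in the medium, and keep just the overnight digest for detecting them. Exported proteins such as FlgM can appear only with trypsin when the enzyme is added to washed, live cells, because it may alter their release or their recovery during cell removal. You divided the medium after the cells were gone and filtration was finished, so neither effect could operate. Both tubes began with the same proteins, accumulated over hours of growth. Similar signals are what you should expect, and your ordinary reading holds.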